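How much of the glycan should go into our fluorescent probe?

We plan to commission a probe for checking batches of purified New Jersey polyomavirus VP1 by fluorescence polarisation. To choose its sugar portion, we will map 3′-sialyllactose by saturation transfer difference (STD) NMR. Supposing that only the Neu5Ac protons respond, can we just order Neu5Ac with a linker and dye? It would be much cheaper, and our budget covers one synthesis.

Best answer: That could spend your budget on a probe that gives no usable signal. This protein does produce a Neu5Ac-only spectrum with 3′-sialyllactose, but it doesn't detectably bind the methyl glycoside of Neu5Ac at 2 mM. Galactose, although absent from the spectrum, accounts for close to a third of the surface buried in the complex. It touches D298 through its C4 hydroxyl and C6. Those contacts are the likely reason that one sugar falls short, though their share of the affinity is unproven.

Check the shortened ligand with unlabelled sugars before you order.

1. Record your planned spectrum in D2O buffer with 27 µM VP1 and 2 s saturation, and keep those settings throughout.
2. Run a fresh sample with 2 mM 2-O-methyl-α-Neu5Ac. This is the decisive tube, since it stands in for your cheap probe.
3. If nothing appears, put 3′-sialyllactose into the same tube. Signals now show that the protein and the measurement were both sound.
4. Run another sample containing 1 mM each of 3′- and 6′-sialyllactose. Use the equatorial H3 resonance of Neu5Ac to see which linkage responds. Expect only α2,3.
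5. Measure the unresponsive isomer separately, since a stronger partner could have kept it out of the site.
6. Write down each negative with its concentration. Binding too weak to see at 2 mM remains possible.

Dropping the galactose would be justified only if the glycoside bound unaided, or if both linkages bound and a structure showed contacts confined to Neu5Ac. This VP1 meets neither condition at these concentrations.

These samples also won't tell you that the disaccharide is enough. For that you would want to test the disaccharide itself and have a complex structure in support. With one synthesis to spend, order the probe on intact 3′-sialyllactose, with the linker at the glucose end.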